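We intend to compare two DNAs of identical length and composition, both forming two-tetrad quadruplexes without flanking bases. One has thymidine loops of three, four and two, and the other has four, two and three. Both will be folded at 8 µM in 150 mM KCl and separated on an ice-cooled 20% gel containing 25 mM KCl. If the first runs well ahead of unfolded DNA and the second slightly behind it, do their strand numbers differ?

A band's position arises from shape as well as size and charge. The second DNA, though mostly monomeric when dilute, runs alongside multimers, so position cannot establish a difference. Imino protection separates the possibilities: transfer into D2O immediately erases a two-tetrad monomer's imino NMR signals, but leaves several multimer signals overnight. Because NMR concentrations encourage association, we must then work back toward dilute conditions. Lower DNA and potassium tenfold, one at a time, in ordinary water, and attribute relatively stronger peaks to monomer. Check melting hysteresis at 8 µM, then assign strand number from these results.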